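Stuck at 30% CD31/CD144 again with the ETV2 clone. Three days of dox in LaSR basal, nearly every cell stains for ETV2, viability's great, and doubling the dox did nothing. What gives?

Most likely it's the LaSR basal. ETV2 can convert cells far better in plain DMEM/F12, probably partly because LaSR's Advanced DMEM/F12 base contains insulin, which lowers conversion. Compare both media at your original dox dose, without adding insulin.

Seed single cells at your usual density and near confluence, which suits ETV2 in DMEM/F12.

If that fails and you're inducing straight from pluripotency, give two days of 6 µM CHIR99021 in LaSR basal first, then dox with 50 ng/mL VEGF-A. Include wells with only dox and VEGF. You could also try a third of your usual density or day two replating, though neither may help ETV2.

You may also be reading too early, since CD31 lags CD144. Check your existing plots for CD144 single positives, and read the new plate on days three and five of induction. Harvest gently with Accutase, as trypsin can strip CD144.

If it still sticks, enrich with CD144 beads and test a second clone.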